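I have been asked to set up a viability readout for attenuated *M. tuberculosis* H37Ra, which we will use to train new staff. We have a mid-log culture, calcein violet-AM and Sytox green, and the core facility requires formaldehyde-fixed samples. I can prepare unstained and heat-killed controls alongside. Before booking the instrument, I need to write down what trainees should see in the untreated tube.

I should pencil in 90–95% calcein-only and at most 5% Sytox-only. My instinct was to knock off a third for the envelope and fixative, but staining, pelleting and then fixing costs very little. I'll take the calcein threshold from unstained cells and draw the Sytox border around the stained live population, since its background glow could otherwise count as damage. A reading near 65% would send me to the gates and the inoculation date, because older cells become double-positive. My range is borrowed from H37Rv, so I'll check H37Ra using fresh cells and known killed fractions.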